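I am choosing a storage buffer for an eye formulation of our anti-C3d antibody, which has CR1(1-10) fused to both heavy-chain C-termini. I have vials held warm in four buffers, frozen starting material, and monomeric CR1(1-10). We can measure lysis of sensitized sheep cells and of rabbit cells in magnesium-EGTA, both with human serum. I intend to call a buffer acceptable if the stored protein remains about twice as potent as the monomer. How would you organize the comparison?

Give the two assays different targets. In the sheep-cell assay, which measures the classical pathway, twice the monomer's potency is reasonable. In the rabbit-cell assay, which measures the alternative pathway, intact fusion should be about 6 to 12 times as potent, probably because both units engage clustered C3b. Your rule could approve a buffer in which most of that activity has gone.

For each pathway, titrate stored samples, frozen material and monomer on one plate with identical serum dilution, reaching both plateaus. Calculate R = IC50(monomer) / IC50(fusion) using moles of intact protein.

Start with limits of 4 to 15 for rabbit cells and 1 to 3 for sheep cells. These are judgments based on one protein family, so replace them using independent runs of verified material.

Favor buffers that keep both ratios near the frozen control's. An alternative R of 1 to 3 suggests clipping even if the classical result passes, so run a gel. If both ratios fall, check concentration and inactivation. If they rise, check aggregation, concentration and the monomer's condition.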